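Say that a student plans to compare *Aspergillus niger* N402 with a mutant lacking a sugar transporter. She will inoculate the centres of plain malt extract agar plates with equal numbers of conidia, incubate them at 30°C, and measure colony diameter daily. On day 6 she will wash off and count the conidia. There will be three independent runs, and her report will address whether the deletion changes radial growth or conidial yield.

**1. Which medium should she use?**

She should use plain malt extract agar, exactly as planned. Both of her outcomes can be measured on it, and N402 grows and conidiates well there, providing a baseline against which a change in the mutant can be seen.

**2. When would these plates be a poor choice for this parent, and does that apply here?**

They would be a poor choice for comparing sclerotium formation. N402 does not give that response in six days on plain malt extract agar, so a mutant's defect could pass unseen. That question calls for separate malt extract plates containing 1% Triton X-100, with the parent alongside. Her report concerns only radial growth and conidial yield, and ordinary measurements of those belong on detergent-free plates.

**3. How should she analyse her measurements?**

She should take radial growth rate as half the slope of diameter against time, and divide each conidial count by colony area. She should then compare the mutant with N402 within each run and report the differences across the three runs.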